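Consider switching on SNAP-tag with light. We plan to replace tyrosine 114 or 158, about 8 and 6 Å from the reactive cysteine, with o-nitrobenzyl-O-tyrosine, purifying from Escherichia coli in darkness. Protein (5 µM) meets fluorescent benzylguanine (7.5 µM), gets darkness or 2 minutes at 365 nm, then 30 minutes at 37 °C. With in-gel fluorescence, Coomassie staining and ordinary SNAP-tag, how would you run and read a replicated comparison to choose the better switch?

The cage is first at risk inside E. coli, where nitroreductases can convert some of it to an aminobenzyl group that 365 nm light will not remove. That protein copurifies and stains with Coomassie but stays blocked. The fraction could be substantial, yet it should mainly lower recovery, changing the ranking only if it differs markedly between preparations. Intact mass can reveal it as a 30 Da loss.

The folded protein must then survive caging. Misfolding could suppress dark labelling, but irreversibly damaged protein would also fail after illumination, so strong recovery answers that concern.

Finally, the dye is present during irradiation and could bleach. Two minutes should cost little with a robust fluorophore, and illuminated ordinary SNAP-tag measures the loss. Unreacted dye runs away from the protein band, leaving covalent label as the signal.

The comparison should therefore work. Run both variants and ordinary SNAP-tag, dark and illuminated, from three independent preparations. Stop reactions in hot SDS buffer under dim light, scan below saturation, then stain. Divide each full-length band's fluorescence by its Coomassie signal and express this relative to identically treated ordinary SNAP-tag. Because ordinary SNAP-tag finishes labelling within minutes, 30 minutes is a stringent test of dark leakage. Choose the variant combining near-background dark labelling with high illuminated recovery, reporting both values rather than a ratio inflated by a tiny denominator. Tyrosine 114 is the likelier winner because it participates in substrate recognition and catalysis, despite lying farther from the cysteine.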